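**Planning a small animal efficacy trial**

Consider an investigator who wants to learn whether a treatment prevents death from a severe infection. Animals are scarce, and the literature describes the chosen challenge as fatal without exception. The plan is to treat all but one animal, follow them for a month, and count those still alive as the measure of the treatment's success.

A report of uniform lethality can rest on one comparable animal, and some untreated African green monkeys survive a Nipah virus challenge described that way. In any model, if half survive unaided, an inert treatment appears to save half its recipients, while a lone control dies half the time. A few survivors beside one dead control therefore cannot demonstrate protection. Unless many recent untreated animals in your own setup have consistently died, size the concurrent control group by a power calculation that allows for survivors, and measure efficacy against that group.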